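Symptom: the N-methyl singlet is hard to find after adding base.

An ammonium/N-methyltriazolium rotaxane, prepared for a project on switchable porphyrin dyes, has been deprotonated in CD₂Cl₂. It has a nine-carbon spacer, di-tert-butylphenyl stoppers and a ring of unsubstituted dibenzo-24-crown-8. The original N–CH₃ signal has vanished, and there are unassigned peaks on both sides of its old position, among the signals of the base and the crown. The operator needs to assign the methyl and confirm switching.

Look upfield first. When the crown moves onto the triazolium, its benzene rings shield the methyl group.

The opposite direction is expected when the crown carries a flexibly tethered porphyrin. The protonated dication then probably folds so that the porphyrin shields the vacant triazolium, and losing that contact on deprotonation sends the methyl about 0.6 ppm downfield. This sample's ring is unsubstituted. However flexible the spacer is, there is no porphyrin for it to bring alongside the methyl, so the usual assignment applies.

1. Record the base and its protonated form in the same solvent, and exclude their peaks.
2. Find the remaining three-proton singlet upfield of the starting position. If crown signals cover it, use HSQC, since the methyl carbon lies well apart from the ether carbons.
3. Confirm ring movement. The triazolium C–H should move downfield by about 1.5 ppm and its adjacent CH₂ by about 0.7 ppm, while the CH₂ groups flanking the ammonium move about 1.2 ppm upfield.

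If these agree, report normal shuttling. The assignment needs no conformer search.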